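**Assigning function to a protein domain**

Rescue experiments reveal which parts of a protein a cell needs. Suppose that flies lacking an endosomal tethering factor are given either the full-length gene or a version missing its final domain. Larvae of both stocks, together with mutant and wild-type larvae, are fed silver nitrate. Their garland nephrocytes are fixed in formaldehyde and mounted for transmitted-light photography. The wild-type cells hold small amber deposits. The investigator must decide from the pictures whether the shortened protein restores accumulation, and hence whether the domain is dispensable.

The decision depends on telling cells with few deposits from cells whose deposits are hard to see. Untreated silver inclusions may be so pale that a successful rescue resembles the mutant. Shielding the slides from light preserves this weak contrast. The remedy is a deliberate, equal ultraviolet exposure, which browns the inclusions permanently.

First, let the mercury lamp stabilise and establish the dose. Image a spare silver-fed wild-type cluster untreated, then after totals of 5, 10, 20 and 40 seconds through the DAPI filter. Take the earliest time after which no further darkening occurs. About 10 seconds has served with a 100 W lamp, although it is not a proven optimum. Fix the camera settings on this developed specimen.

Second, record any fluorescent tags on the rescue constructs, using matched exposures, as the UV may bleach them.

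Third, bring each cluster into focus by transmitted light alone, with the imaging objective in place. Switch to the DAPI filter, expose for the established time, and shut off the beam. Return to brightfield and collect a focal series for stacking, because the deposits lie at different depths.

Fourth, apply this treatment to all four genotypes, however blank a cluster appears. The objective, attenuation and fluorescence field diaphragm must stay constant, and neighbouring exposures must not overlap. Otherwise, a difference in illumination could pass for a difference between constructs.

Finally, inspect the controls. Wild-type and full-length rescue cells should contain distinct brown granules, while equally irradiated cells from silver-free larvae should contain none.

If the shortened protein also restores granules, the domain is not essential in this assay. If it is expressed but the cells stay empty, a brief fluorescent dextran pulse helps to show whether uptake or lysosomal delivery has failed. The browning is a qualitative observation, so shade should not be converted into a percentage of rescue.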